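Picture a tube with hexane floating on methanol. You discard the top layer to rid a tissue extract of fat. Put just 5% water in the methanol, and your ceramide signal roughly halves, because more ceramide leaves with the hexane. Your phospholipids look fine.

Now picture a brain scan with its corrupted frames cut out. Average head motion in the remaining frames looks respectable, even when many are missing. In each case, you have thrown away something distinctive and taken comfort from an indicator that cannot register its absence.

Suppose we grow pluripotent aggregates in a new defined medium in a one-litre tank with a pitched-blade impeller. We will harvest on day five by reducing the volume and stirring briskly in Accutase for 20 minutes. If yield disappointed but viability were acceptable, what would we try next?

Notice that we again inspect only what a procedure leaves us. Ruptured cells are our missing ceramides, and viability is our average over surviving frames. We could spend months improving the feed for a culture that already grows well. And we have no intact top layer to analyse, so we must sample earlier.

In small Vertical-Wheel vessels, a different medium can mean losing 30–70% at stirred harvest despite viability above 80%. Our tank might do likewise. So next time, draw 3 mL before the aggregates settle. Pellet it, give it 20 minutes in 1 mL Accutase at 37°C with occasional flicks, triturate and count. Scale up, and see what fraction the harvest delivers. If the tube does far better on equal enzyme time, suspect shear ahead of overdigestion. Try slower stirring or gentle external dissociation, both unproven, and keep the old medium until recovery matches.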